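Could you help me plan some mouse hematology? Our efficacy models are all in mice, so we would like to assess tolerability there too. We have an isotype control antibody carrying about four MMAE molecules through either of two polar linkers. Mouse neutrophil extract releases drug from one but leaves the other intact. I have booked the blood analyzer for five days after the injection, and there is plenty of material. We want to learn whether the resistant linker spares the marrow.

Falling blood counts after an MMAE conjugate seem to have two sources. Hydrophobic conjugates are taken up nonspecifically and injure marrow within days. Damage related to neutrophil proteases appears to build over repeated doses. With two polar linkers, your booking could therefore show nothing even if one is much safer. The essential change is to dose for four weeks and judge at the end.

1. Confirm that loading, antibody exposure and hydrophobicity match, using stereoisomers if available. To compare nonspecific binding, incubate fluorescently labeled conjugates in plasma for 96 hours at 37 °C and measure high-molecular-weight species by size-exclusion chromatography.
2. Establish a tolerated repeat dose. The rat dose is 10 mg/kg, but mice may need a different one.
3. Assign five or six mice each to vehicle and the two conjugates, adding satellite animals if blood volume requires it. Inject intravenously on days 1, 8, 15 and 22. Give up interim necropsies before giving up any dose.
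4. Count neutrophils and reticulocytes before injection on days 8 and 22, then on day 28 or 29. Declare the late comparison between conjugates primary. Your existing booking can catch a transient dip.
5. On day 29, grade myeloid and erythroid cellularity in sternum and femur.
6. Assay free MMAE if you can. Cleavage may raise it despite equal antibody exposure.

If counts start alike and later fall further with the cleavable linker, and histology agrees, you have support for cumulative cleavage injury. If the first week is quiet, keep dosing before considering escalation. A wide early gap calls for rechecking binding and clearance, and severe depletion in both arms calls for a lower dose.

This timing rests on limited rat evidence, so use your serial counts to see whether it holds in mice. It will not tell you which protease acts, or where.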